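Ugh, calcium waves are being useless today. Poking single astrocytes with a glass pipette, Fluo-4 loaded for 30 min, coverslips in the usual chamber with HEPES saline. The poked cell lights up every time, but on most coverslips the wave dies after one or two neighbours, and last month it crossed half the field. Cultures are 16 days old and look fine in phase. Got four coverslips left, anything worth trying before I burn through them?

Try fresh saline and turn off any perfusion first. These waves travel largely by released ATP, so flow can wash the signal away, and the poked cell will light up regardless.

Before using a new coverslip, add 10 to 100 µM ATP to the one already on the rig, or a recently used one.

- If the whole field responds briskly, the dye and receptors work, so suspect ATP release or spread. Keep the bath still and at last month's depth, and fit a fresh pipette. Aim for a brief dimple, since a cell that loses its dye has been ruptured.
- If the response is weak or patchy, the receptors may be desensitised by ATP released during handling, or the stores depleted. Rinse gently and rest the cells for 15 to 20 minutes in fresh saline at pH 7.4, with glucose, about 1 to 2 mM calcium and 1 mM magnesium. Match last month's temperature.
- If it's still weak after resting, suspect loading. A poke gives a huge signal even in poorly loaded cells, while too much dye buffers the wave. Use a fresh Fluo-4 AM aliquot at 2 to 4 µM, allow 20 minutes for de-esterification, and keep the illumination low.

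I'd run the first of your four with fresh saline, fresh dye, a proper rest and no flow, holding off loading the others if you can. Poke three or four well-separated confluent spots a few minutes apart, and save ATP for last because it desensitises them. If that works, do the rest the same way.

If ATP works but waves still die, try the second in nominally calcium-free saline without EGTA, which usually boosts ATP release. A wave there shows they can still propagate, though it won't be comparable with your usual data.

If both fail, I'd suspect this batch of cultures, since sixteen days is a reasonable age. Feed the last two, try them in a day or two, and start another plating.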